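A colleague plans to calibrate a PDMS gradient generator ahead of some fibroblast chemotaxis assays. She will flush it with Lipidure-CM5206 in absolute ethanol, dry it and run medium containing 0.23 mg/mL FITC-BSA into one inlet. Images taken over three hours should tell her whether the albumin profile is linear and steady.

The detail that stands out is pure ethanol as the coating solvent. With at least one procedure, it leaves PDMS that adsorbs albumin as an uncoated channel does. Her camera would add bound tracer to flowing tracer, so a steady gradient could seem to drift.

She should make up 0.5 wt% polymer in one part absolute ethanol to nine parts chloroform by volume, which leaves less albumin on the walls. She will need a fume hood and a spare generator on which to try a short fill, since swelling may distort the branches or separate the layers. The coated device must dry thoroughly, after which 20 min in an autoclave at 120 °C prepares it for cells. Albumin binding remains low if she later fixes, washes with ethanol and heat-sterilises it several times.

A dilute chemoattractant may behave differently from this tracer, so it needs its own outlet recovery measurement at the working concentration.

The imaging plan can stand, with the generator coated from ethanol/chloroform.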